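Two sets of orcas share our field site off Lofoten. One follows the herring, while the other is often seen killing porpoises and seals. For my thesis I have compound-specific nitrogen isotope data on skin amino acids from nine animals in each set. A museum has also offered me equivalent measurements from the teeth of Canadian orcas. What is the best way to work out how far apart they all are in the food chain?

Accepted answer: Limit the comparison to your Lofoten skin. The museum material differs in both population and tissue, and in dentine mammal-eaters may even score below fish-eaters.

For the skin, take proline minus phenylalanine, subtract 3.1, divide by 4.5 and add 1. That is your trophic position estimate. Skip the customary glutamic acid version, which overstates enrichment per step and so undershoots orcas by a couple of levels.

Before interpreting any gap, calculate what each set ought to score, namely its prey's diet-weighted average position plus one. Proceed only if you get reasonably close. Although the proline approach suits Norwegian orca skin, the evidence comes from a few wild populations, other labs don't always find agreement, and species rankings can be wrong.

If your mammal-hunters have higher phenylalanine, don't assume they feed elsewhere. Regress phenylalanine plus lysine against bulk δ13C and δ15N. Weak relationships in animals sharing waters favor trophic enrichment over baseline differences.

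Finally, a herring-follower that sometimes eats porpoise may have an unremarkable trophic position. Look for such animals by clustering on many amino acids together, as threonine alone is a poor guide in skin.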